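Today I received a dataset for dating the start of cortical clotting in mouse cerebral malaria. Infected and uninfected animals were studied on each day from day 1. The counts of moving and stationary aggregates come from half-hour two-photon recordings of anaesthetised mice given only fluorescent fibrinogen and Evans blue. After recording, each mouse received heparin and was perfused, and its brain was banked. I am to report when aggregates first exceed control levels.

I should compare the counts with same-day controls as planned, using each mouse as a replicate, and report the first day with an excess. Heparin and flushing can make onset look late when the measurement is taken after them, because loose early coagula are probably lost. Here the recordings were finished before either step, with blood still circulating, so moving aggregates were there to be counted. How the brains were later banked cannot alter those movies. I can date first detectable clotting in the imaged cortex from the data I have.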